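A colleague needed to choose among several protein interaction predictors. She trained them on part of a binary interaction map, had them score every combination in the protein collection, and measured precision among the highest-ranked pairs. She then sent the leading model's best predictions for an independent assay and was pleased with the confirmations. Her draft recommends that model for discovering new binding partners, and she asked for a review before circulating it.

The recommendation is premature, because "every combination" includes each protein with itself. Self-pairs interact far more often than other pairs, so favoring them can win the benchmark while revealing almost no partners. The independent assay cannot rule this out, since homodimers really do bind. She should count self-pairs in every top list and among the confirmations. Next she should remove them from candidates and held-out positives, refill the lists without training pairs, and recalculate precision, scoring self-pairs separately. Her recommendation stands only if the model still leads on pairs of different proteins.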